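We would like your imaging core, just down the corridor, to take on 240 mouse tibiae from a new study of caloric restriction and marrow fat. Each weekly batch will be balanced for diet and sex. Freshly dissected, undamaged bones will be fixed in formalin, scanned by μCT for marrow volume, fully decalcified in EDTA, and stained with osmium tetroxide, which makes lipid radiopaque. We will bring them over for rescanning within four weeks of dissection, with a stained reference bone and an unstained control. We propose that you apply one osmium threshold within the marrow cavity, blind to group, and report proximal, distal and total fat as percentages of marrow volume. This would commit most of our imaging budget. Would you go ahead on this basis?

The answer depends on whether the fat present at dissection becomes the signal we threshold. Your bones go fresh into formalin and then into aqueous EDTA, neither of which extracts much triglyceride. There is no solvent step, freezing, shipping or long storage to remove or displace droplets, and undamaged bones should retain their marrow. I therefore expect the fat to reach staining largely in place.

Mineral could be mistaken for osmium, but you decalcify fully, and the unstained control will show the remaining background. Losing the mineral also removes the crisp cavity boundary, but you will already have measured marrow volume in the first scan. That individual denominator also accounts for restricted mice having differently sized cavities.

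Osmium then diffuses inward and reacts with unsaturated lipid. It will stain fat clinging to the outside too, which your restriction to the cavity excludes. A more serious possibility is that densely packed fat consumes the reagent at its edge and leaves a pale core. I know the distal tibia to be fat-rich, and restriction usually expands marrow fat, so this could understate a diet effect. However, a decalcified mouse tibia is permeable and only about a millimetre across along much of its shaft, and whole bones generally stain adequately. Substantial failure would also appear as hollow shells in the very first scans we segment, so I see no case for a separate pilot.

Once reacted, the lipid is fixed and will survive the trip down the corridor. Staining strength or scanner response could drift between weeks, but balanced batches keep that from masquerading as diet or sex, and the reference bone tracks the stability of the readout. One blind threshold is then appropriate. It may slightly enlarge bright droplets, as any threshold can, but is unlikely to manufacture a group difference. Reporting regions separately also stops the already fatty distal marrow from obscuring a proximal change.

I am fairly confident this will measure what you want and justify the budget. Yes, we would go ahead on the basis you propose.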